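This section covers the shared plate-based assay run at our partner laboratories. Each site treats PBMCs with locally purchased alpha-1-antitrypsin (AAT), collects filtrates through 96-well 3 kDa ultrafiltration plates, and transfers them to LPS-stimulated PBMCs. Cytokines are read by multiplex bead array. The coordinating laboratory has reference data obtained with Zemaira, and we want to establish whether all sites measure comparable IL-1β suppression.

1. Record each site's product and whether its purification includes reduction. Suppression tracks free Cys232 thiol whatever the reader, so a competent site using thiol-poor Prolastin may see none.
2. Measure every lot's thiols by fluorimetry after buffer exchange. Divide the blank-subtracted molarity by AAT molarity (about 77 µM at 4 mg/ml), because equal protein doses can hide very different thiol contents.
3. Distribute one thiol-rich lot with demonstrated activity before applying the Zemaira benchmark. Do not select it from ATP-triggered data, which favor oxidized AAT.
4. Treat cells at 4 mg/ml for 30 minutes, omitting serum because it supplies AAT and antioxidants. Read filtrate thiols promptly, before they oxidize.
5. Put untreated-cell, oxidized-AAT and cell-free AAT filtrates on each plate. All should be inactive, and suppression by the last suggests product carryover.
6. Score IL-1β after six hours with 1 µg/ml LPS. TNF, IL-6 and IL-8 are not expected to shift.
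7. Pilot any replacement lot against the shared one within donors, since supporting data are sparse and no thiol threshold has been validated.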